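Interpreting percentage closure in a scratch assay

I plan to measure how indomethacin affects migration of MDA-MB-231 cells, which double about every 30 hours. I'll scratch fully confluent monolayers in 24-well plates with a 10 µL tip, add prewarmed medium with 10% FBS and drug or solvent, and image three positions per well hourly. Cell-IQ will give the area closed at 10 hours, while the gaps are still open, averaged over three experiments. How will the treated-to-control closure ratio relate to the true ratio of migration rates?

The main thing that could separate closure from migration is cell division, since you are using 10% serum and indomethacin can slow growth. With a 30-hour doubling time, cell number could rise by at most about 26% in 10 hours. That overstates the contribution to closure, because most divisions happen behind the edge, and MDA-MB-231 cells enter the gap mainly by crawling. Even complete growth arrest would probably shift the ratio by only about a tenth, as a rough estimate, and partial inhibition by less. That matters only if the effect you find is itself very small.

Starting width could also matter, because the same advance closes a greater percentage of a narrow scratch. However, widths should not differ systematically between treatments, and using absolute area closed over the same scratch length removes that dependence. Your gaps are still open at 10 hours, so the control will not have hit a ceiling.

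The treated-to-control closure ratio should therefore closely approximate the true ratio of average migration rates over those 10 hours. If treated wells close 60% as much area, read that as migration at about 60% of control. You do not need to add a proliferation blocker.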